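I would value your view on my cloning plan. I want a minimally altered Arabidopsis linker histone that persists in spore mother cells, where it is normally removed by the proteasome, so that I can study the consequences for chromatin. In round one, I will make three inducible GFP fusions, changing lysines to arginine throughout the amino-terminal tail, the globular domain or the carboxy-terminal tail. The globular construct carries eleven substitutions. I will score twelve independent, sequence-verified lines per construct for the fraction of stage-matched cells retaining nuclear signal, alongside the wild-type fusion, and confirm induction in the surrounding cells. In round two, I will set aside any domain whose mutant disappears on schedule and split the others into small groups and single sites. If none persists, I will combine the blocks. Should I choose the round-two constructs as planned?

Twelve independent lines per construct should keep an odd insertion site from deciding the outcome, and stage matching beside the wild-type fusion guards against scoring cells before removal begins. Signal in the surrounding cells will show that induction worked. Redundant lysines in different domains could hide an effect, but combining the blocks covers that. A mutant that persists would therefore be a good lead.

Disappearance is harder to read. Setting a domain aside assumes that if one substitution would protect the protein, a block containing that substitution must protect it too. This holds only if the other changes do no harm. It is reasonable for the tails, which are largely disordered and bind DNA mainly through positive charge, which arginine preserves. The globular domain, however, is a compact fold whose lysines make particular contacts with nucleosomal DNA. Arginine differs in shape and hydrogen bonding, and eleven replacements could loosen the fold or alter its binding.

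Such a protein might lose its normal ubiquitination site and still be cleared, because a poorly folded or unbound histone can reach the proteasome by other routes, with plenty of tail lysines left to modify. Would the neighbouring cells reveal this? They would expose gross instability, but a moderately impaired protein could glow there and still vanish from a cell that is extensively remodelling its chromatin. You would score normal removal and discard the domain that might contain the very single substitution you want. Combining the blocks would carry the same defect forward.

I cannot say that this will happen, but your screen would not distinguish it from a true negative, and the mistake could cost you the minimal mutant. Run round one as designed and apply your elimination rule to the tails. Keep the globular domain in round two even if its block mutant disappears on schedule, testing its lysines singly or in groups of two or three, with priority for exposed positions that are least likely to disturb the fold.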